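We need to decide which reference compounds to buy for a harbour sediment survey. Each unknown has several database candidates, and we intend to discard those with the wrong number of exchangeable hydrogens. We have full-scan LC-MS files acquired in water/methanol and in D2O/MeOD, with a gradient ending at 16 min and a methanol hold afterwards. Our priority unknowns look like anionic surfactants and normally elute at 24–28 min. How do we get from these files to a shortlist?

A shortlist depends on hydrogen counts, which depend on mass differences between correctly paired peaks. Pairing assumes you know where each compound went. Steep gradients probably mask solvent differences that a hold exposes, and long-tailed surfactants from the hold can emerge up to about 10 min earlier in D2O/MeOD. Matching at unchanged times could therefore eliminate the correct candidate.

Search from 14 min to beyond each original time, starting with the sharp peaks at 16–19 min. Require accurate mass agreement and consistent homologue movement. Evidence across columns is limited, so check surfactant standards in both eluents before discarding candidates.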